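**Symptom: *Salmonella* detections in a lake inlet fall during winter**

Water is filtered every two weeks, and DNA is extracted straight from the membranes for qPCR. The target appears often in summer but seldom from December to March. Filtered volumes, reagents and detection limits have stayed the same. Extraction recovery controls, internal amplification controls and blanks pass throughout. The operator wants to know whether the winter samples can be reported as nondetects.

**Action:** Report the winter samples as "*Salmonella* DNA not detected," giving the volume filtered and the detection limit. Keep them in the seasonal summary.

**Reasoning:** A similar seasonal gap needs more investigation when it comes from culture. Rappaport-Vassiliadis and tetrathionate broths can both recover surface water *Salmonella* poorly for months, even while the pre-enrichment contains cells able to form colonies. Laboratories using those broths should also streak the pre-enrichment onto XLT-4 and wait for that plate before assigning a negative.

Here the DNA comes straight from the membrane. No cell has to grow in a selective broth to be counted, so broth failure cannot have produced the decline, and there is no pre-enrichment to go back to. The usual concerns for qPCR are poor extraction, inhibition and changes in sample volume, which the controls and records already address.

**Follow-up:** Continue with the existing protocol. Calculate each season's detection frequency as positive samples divided by valid samples, and describe the finding as less frequent detection of *Salmonella* DNA in winter.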